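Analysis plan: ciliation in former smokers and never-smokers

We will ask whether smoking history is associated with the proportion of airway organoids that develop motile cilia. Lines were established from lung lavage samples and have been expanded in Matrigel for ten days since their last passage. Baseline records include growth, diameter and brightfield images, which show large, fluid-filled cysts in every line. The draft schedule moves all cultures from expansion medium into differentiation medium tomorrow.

Choice of schedule. A direct switch can yield little visible beating when organoids are solid, as swab-derived nasal organoids commonly are, probably because their inward-facing cilia lack space. Such cultures may benefit from four days in growth-factor-free Advanced DMEM/F-12 to open their lumens. That benefit has not been quantified or seen consistently across laboratories, and anyone extending this plan to nasal samples should verify it in split cultures. Our lines are lung-derived and already cystic in both donor groups. We will therefore retain the direct switch.

Culture. We will reserve expanding material from each donor for RNA. Remaining wells will receive complete PneumaCult-ALI, containing its supplements, heparin and hydrocortisone, with 10 µM DAPT. Feeding will take place every other day. Spare wells will be watched for the onset of beating, and a common measurement day early in maturity will be fixed before any study wells are scored.

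Imaging. An observer unaware of smoking history will examine predetermined fields at approximately 400×, holding temperature constant. An organoid will count as positive if cilia are seen beating along its luminal edge. Every organoid in each field will be assessed.

Primary outcome. For each donor, we will divide the number of positive organoids by the total assessed. Motionless organoids will remain in the denominator, since excluding them would conceal failed differentiation.

Confirmation. FOXJ1 and SNTN expression will be measured relative to each donor's expanding sample. Where beating is sparse, we will review the images to establish whether lumens persisted.

Comparison. Donors will be the independent units. We will display each donor's fraction and report the difference between group means with a 95% confidence interval.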